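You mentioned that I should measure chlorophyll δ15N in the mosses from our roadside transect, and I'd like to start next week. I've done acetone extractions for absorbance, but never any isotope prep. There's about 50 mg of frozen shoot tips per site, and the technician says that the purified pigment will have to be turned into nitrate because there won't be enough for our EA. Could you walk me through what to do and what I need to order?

I'd extract in acetone, purify by HPLC, oxidise with alkaline persulfate and send the nitrate to a denitrifier lab. Book that first and confirm their requirements, usually 10 to 20 nmol N per measurement. Each microgram of chlorophyll contains 4.5 nmol N, so aim for 10 µg, which 50 mg should supply.

Order low-nitrogen potassium persulfate, NaOH, HCl, HPLC-grade acetone, methanol and dichloromethane, chlorophyll a standard, and glass vials with PTFE-lined caps. Borrow a C18 column and a UV cabinet.

1. Bake the glassware at 450 °C for four hours.
2. Rinse off road dust, grind in cold acetone under dim light, centrifuge, and repeat until pale.
3. Collect chlorophyll a by HPLC, avoiding acetonitrile and ammonium buffers because they add nitrogen. Quantify it by absorbance.
4. Dry it, redissolve in dichloromethane in a fume hood, and give it six hours of UV in capped vials.
5. Dry it completely as a thin film, since solvent consumes oxidant.
6. Add 0.5 mL of fresh 0.05 M persulfate in 0.5 M NaOH, sonicate, and autoclave tightly capped at 121 °C for an hour. Recipes with less base may leave pigment unconverted.
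7. Measure nitrate, adjust the pH as the lab requests, and freeze.

Spend next week on standards, spare moss and full procedural blanks, aiming for 90% recovery and blanks below 5% of sample nitrogen. If recovery is low, check the NaOH strength. You can drop the UV if spare moss extract gives the same yield and δ15N without it. Without HPLC, ask a pigment lab to collect the fractions, as crude extracts contain other nitrogen compounds.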